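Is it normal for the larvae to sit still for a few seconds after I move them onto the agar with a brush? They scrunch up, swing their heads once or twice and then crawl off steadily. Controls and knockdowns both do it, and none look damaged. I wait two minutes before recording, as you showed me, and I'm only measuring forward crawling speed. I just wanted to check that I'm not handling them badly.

Yes, that's normal. Larvae respond to being touched and moved by stopping and scrunching up, and the head swings are how they sample a new surface before choosing a direction. A pause of a few seconds followed by steady crawling, in both controls and knockdowns, is a good sign that you're handling them gently. Your two minute wait is plenty for that startle to pass.

Rough handling looks different. An injured larva may stay limp, drag part of its body, roll or writhe repeatedly, or develop a dark spot where the cuticle was damaged. If you see that, replace it and note the genotype, so you can tell whether you're excluding more from one group. Don't exclude one just for being slow, since that could be your phenotype.

Keep the brush damp, scoop from underneath and try not to carry over food or a drop of water, as either can change how they crawl. It also helps to alternate controls and knockdowns through the session, because speed shifts with room temperature and as the agar dries. Otherwise, carry on as you are.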